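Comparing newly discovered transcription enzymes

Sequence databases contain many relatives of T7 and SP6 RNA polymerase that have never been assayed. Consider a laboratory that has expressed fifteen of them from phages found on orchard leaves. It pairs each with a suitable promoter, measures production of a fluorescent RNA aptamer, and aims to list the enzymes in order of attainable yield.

Such measurements usually come from reactions in T7's buffer, at pH 7.5–8.0. An enzyme with a sharp optimum near 6.5 can appear two- to sixfold too weak there, and may recover little at 7.0. Because the prevalence of these enzymes is unknown, screen every candidate from the outset at both 6.5, in 40 mM MES, and 7.5, in HEPES. Dilute into a common neutral dye buffer to equalize reporter brightness, subtract blanks, and divide each candidate's better reading by T7's better reading. Only then draw up the list.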